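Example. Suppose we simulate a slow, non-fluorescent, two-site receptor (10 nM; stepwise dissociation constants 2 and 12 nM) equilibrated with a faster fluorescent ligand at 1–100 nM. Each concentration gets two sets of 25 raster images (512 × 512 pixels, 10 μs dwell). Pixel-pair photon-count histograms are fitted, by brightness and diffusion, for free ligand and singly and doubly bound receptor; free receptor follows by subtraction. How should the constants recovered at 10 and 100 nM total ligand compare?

The true constants are independent of concentration, but recovering them requires measurable amounts of each species, since K1 = [R][L]/[RL] and K2 = [RL][L]/[RL₂].

At 10 nM total ligand, mass balance gives roughly 2.7 nM free ligand, 3.8 nM free receptor, 5.1 nM singly bound and 1.1 nM doubly bound receptor. All are substantial fractions, so a 5% error in total bound receptor shifts free receptor by only about 8%.

At 100 nM, the corresponding values are roughly 81, 0.03, 1.3 and 8.7 nM. Free receptor is now the difference between 10 and 9.97 nM. An error of just 0.3% in bound receptor would double or erase it.

Such precision is implausible, despite some 13 million pixels. Singly bound receptor has the same brightness as free ligand, which outnumbers it about sixtyfold, so only diffusion separates them. A focal volume of roughly 0.3 fL also holds about 18 ligands rather than two, weakening the histogram features that distinguish brightness.

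The 10 nM data should therefore return values near 2 and 12 nM. At 100 nM, K2 may remain approximately right, with greater scatter, but K1 will be essentially undetermined and may come out negative. Both are best estimated from a global fit dominated by subsaturating concentrations, roughly 3–20 nM.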